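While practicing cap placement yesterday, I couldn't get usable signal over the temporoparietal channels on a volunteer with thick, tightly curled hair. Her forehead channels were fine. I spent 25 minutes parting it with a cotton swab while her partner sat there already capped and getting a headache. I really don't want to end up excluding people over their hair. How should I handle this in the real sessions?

I'd part her hair to match your optode layout before the cap goes on. Tight curls spring back when pushed aside through a holder, so the parts need to be secured.

Fit the cap briefly and mark the temporoparietal rows with a washable skin pencil. Take it off, make clean parts along those rows with a rat-tail comb, and hold the hair between them in flat twists or cornrows, directing the bulk away from the optodes. A little water helps, but ask first, and offer to let her do the parting. Refit the cap, recheck your landmarks, and use longer tips or firmer springs if your system has them. Allow 15 to 20 minutes, and consider paying a braider to train your team.

Then rerun the gain calibration and look for a heartbeat in each channel. Several bad channels sharing an optode usually mean hair under that tip. If gentle pressure restores the signal, the cap is lifting, so add a light elastic wrap. If dimming the room helps, cover the cap with dark cloth.

At booking, tell everyone that the sensors need to touch the scalp, and ask about their current hairstyle. Request clean, detangled hair without heavy products. Existing braids can work well if the parts line up, while sew-in weaves are best handled by booking between installations. Invite whoever needs more preparation 30 minutes early, pay for that time, and cap the partner last. If anyone gets a headache, loosen or remove the cap straight away.

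Limit adjustments to about ten minutes once the cap is on, starting with the channels that matter most. If some still fail, run the pair anyway and analyze by region with a model that tolerates missing data. Record hair type and channel loss so you can check for bias. Before the real sessions, see whether yesterday's volunteer would come back alone for a trial, since you already have a comparison for her.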